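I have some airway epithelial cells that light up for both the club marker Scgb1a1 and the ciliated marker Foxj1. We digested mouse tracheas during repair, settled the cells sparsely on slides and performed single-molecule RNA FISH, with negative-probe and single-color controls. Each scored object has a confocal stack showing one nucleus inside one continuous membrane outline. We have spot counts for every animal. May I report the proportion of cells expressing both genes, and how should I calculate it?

Yes, report it as co-expression. Dissociated epithelium can mislead in droplet sequencing because neighbors that remain attached are read under one barcode. Your stacks already place both signals within a single membrane around a single nucleus, which excludes that explanation.

Set each probe's positivity threshold from the negative controls, and check bleed-through on the single-color slides. For each mouse, divide the number of double-positive cells by the number scored, then summarize across mice. Whether these cells go on to become ciliated is a separate question for lineage tracing.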